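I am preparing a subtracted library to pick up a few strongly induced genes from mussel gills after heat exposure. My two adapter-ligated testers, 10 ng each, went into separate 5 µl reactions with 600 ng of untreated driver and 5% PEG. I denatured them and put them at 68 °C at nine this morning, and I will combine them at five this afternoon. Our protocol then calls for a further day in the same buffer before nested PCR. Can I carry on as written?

The usual protocol keeps one buffer for both hybridizations, which can fail when the first is stretched beyond roughly 18 hours. So few single strands then remain that pooling may yield too few hybrids with both adapters to amplify. Such a schedule needs PEG raised to about 15% for the second step.

Your first hybridization runs from nine to five, which is only 8 hours. That should leave enough unpaired tester to anneal in the existing buffer, so carry on as written.

At five, combine the reactions without melting them again. Leave the mixture at 68 °C for 24 hours, then dilute it, fill in the ends and perform the nested PCR. Look for product on a gel. Next, use quantitative PCR to compare the library with your starting gill cDNA. A known heat-induced transcript should rise, while abundant shared transcripts such as actin should fall.

A short first step gives up some enrichment, but it is a reasonable choice for finding a few strongly induced genes. If those checks pass, start cloning.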